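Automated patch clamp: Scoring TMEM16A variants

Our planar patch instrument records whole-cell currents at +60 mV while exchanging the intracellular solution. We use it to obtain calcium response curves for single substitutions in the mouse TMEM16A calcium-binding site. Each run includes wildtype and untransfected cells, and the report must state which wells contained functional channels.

Use intracellular cadmium as the closing positive control.

1. After the calcium series, perfuse 10 mM CdCl₂ internally. Although about 1,000-fold weaker than calcium on wildtype, it withstands these mutations better, opening variants that 10 mM calcium or strontium would miss. No engineered cysteine is needed.
2. Exclude chelators and fluoride, because they reduce free metal.
3. Check washout and untransfected wells, because leak can mimic activation.
4. Score responders as functional and wholly silent wells as undetermined, because rundown or poor exchange can hide channels.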